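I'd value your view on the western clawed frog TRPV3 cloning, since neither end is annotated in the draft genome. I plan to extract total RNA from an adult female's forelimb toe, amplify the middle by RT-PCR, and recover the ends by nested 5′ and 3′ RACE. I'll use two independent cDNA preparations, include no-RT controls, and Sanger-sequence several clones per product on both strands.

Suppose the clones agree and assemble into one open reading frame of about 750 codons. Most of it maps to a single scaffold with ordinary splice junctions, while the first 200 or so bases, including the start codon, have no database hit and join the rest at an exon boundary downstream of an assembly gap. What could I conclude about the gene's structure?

The unmatched 200 bases deserve a look, because 5′ RACE can attach unrelated sequence through template switching or chimeric amplification. To explain your result, though, the same accident would have to occur in two independent cDNA preparations, preserve the reading frame and land exactly at an exon boundary. That is very unlikely. The upstream assembly gap also gives a ready explanation for the missing match.

An unspliced intron could reproducibly adjoin an exon, but it should match the scaffold immediately upstream of that exon and end in a splice acceptor sequence. Provided that flank is assembled, the lack of a hit excludes this. Absence of similarity to other species is unsurprising for a short, divergent N-terminus.

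You could reasonably conclude that the toe expresses a spliced TRPV3 transcript encoding about 750 residues, whose 5′ sequence comes from one or more exons missing from the draft, most likely within the gap. The cDNA cannot tell you how many exons those bases span or the intervening intron lengths. An upstream in-frame stop would secure the start codon assignment, and end-to-end RT-PCR would confirm the assembly while giving you the full-length clone.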